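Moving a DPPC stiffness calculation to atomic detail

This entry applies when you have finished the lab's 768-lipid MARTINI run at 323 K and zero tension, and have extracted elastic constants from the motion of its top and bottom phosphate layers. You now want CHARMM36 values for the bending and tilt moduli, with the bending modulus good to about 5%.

1. Rebuild with about 1,800 lipids. Leaflets decouple at qd ≈ 0.82 nm⁻¹ in CHARMM36, roughly 25% below MARTINI, leaving the old box only two usable wavevector magnitudes.
2. Plan on microsecond-scale sampling, because the longest waves relax slowly. Extra time cannot replace extra width.
3. Fit both moduli and qd together to the leaflets' height cross-spectrum below 0.9qd, since an assumed qd can bias the moduli.
4. Confirm that at least four distinct magnitudes survive with your fitted qd, and enlarge otherwise. This size guidance is only lightly tested.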